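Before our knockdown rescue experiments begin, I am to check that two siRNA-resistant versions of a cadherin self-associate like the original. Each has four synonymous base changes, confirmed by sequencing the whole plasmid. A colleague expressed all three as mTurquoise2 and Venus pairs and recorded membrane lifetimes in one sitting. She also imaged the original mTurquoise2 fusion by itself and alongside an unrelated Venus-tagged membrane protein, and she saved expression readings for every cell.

My first question is whether the donor molecule differs between these dishes. When an amino acid changes, even far from the tag, the donor-only lifetime can move enough to hide or mimic FRET, and normal trafficking doesn't rule that out. Protein variants therefore each need a baseline.

These changes are synonymous, though, and sequencing found nothing else. All three donor plasmids encode exactly the same fusion protein. Her donor-only dish is already the right reference for all of them, and it comes from the same session and compartment.

So I'll do the ordinary analysis. I'll take the amplitude-weighted lifetime from that dish as τD, get τDA the same way for each pair, and work out E = 1 − τDA/τD. Codon changes can affect how much protein is made, so I'll use her expression readings to compare cells with similar acceptor levels and low surface density. The unrelated membrane protein will show me how much transfer comes from crowding. No additional reference transfections are needed.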